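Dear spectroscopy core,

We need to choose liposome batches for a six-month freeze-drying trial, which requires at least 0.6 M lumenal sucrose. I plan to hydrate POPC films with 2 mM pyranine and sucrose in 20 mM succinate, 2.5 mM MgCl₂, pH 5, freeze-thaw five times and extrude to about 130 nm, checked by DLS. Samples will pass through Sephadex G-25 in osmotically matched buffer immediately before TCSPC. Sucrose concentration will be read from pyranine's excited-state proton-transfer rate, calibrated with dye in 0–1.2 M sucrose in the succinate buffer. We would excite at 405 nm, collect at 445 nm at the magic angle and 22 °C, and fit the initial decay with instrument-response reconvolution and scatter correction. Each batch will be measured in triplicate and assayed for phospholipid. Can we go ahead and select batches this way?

Pyranine's proton transfer does slow as sucrose reduces the availability and mobility of water, and your optical settings suit that measurement. At pH 5 the ground-state dye is almost entirely protonated, and 445 nm follows its excited-state decay. Succinate can accept the proton, but it is also in the standards. Magic-angle detection and scatter correction cover the main optical artefacts, while gel filtration in matched buffer removes free dye without osmotic shock.

The calibration, however, assumes that the dye is freely dissolved, and inside a vesicle it faces an enormous membrane area. As a rough estimate, a 130 nm liposome holds a thousand dye molecules against sixty thousand inner-leaflet lipids, equivalent to over 100 mM lipid. Even weak binding could therefore capture a substantial fraction. Pyranine is most dependable as a lumenal probe when negatively charged membranes repel it. Pure POPC offers no such repulsion, its choline groups can associate with the dye's sulfonates, and adsorbed magnesium at this modest ionic strength should encourage that association.

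Dye at the interface sits in less mobile water and transfers its proton more slowly, which is just what you would interpret as more sucrose. An underloaded batch could thus pass your 0.6 M threshold. Fitting only the initial decay does not remove the problem, because the early slope averages free and bound dye. The column cannot remove dye bound inside, and neither DLS nor the phospholipid assay would reveal it.

I would not select batches on the solution calibration. I am fairly confident of the direction of this risk, though unsure of its size. Make one change by calibrating in matching POPC vesicles with the same dye loading and buffer, including sucrose-free ones. As a precaution, verify those standards and your chosen batches by enzymatic sucrose assay after exchange into sucrose-free isosmotic buffer and lysis, estimating trapped volume roughly from phospholipid and size. Rely on the decay readings only if the two methods agree.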